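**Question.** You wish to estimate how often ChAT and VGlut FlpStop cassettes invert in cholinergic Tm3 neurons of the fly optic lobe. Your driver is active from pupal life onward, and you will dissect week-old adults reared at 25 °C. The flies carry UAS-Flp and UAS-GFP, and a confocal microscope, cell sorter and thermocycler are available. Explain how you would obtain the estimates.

**Model answer.** Too little time for Flp to act is an unlikely problem, since the driver will have been on for over a week. The difficulty is that the convenient signal, the cassette's tdTomato, lies a step downstream of the event. Whenever that step can fail independently, activity is underestimated. Weak enzymes that cut bacterial walls can leave no cleared band in a gel, probably because the nicked mesh still holds together.

Inversion is the cutting here, and expression from within the host gene is the clearing. A red count could wrongly suggest that Flp is inefficient or the VGlut stock defective.

In cholinergic Mi1 neurons, the ChAT allele labels most cells and the VGlut allele none, probably because an inactive locus represses its reporter. I would suspect the same in Tm3, but must check.

I would first consult Tm3 transcript data for each gene, then calculate double-positive over GFP-positive cells per brain as a lower bound. In parallel I would cross the VGlut allele to nSyb-GAL4 with UAS-Flp. If that labels neurons, and ChAT labels Tm3, a dark result belongs to that locus in that cell type. Since darkness could mean either repression or no inversion, I would finish by sorting green cells and measuring both orientations by orientation-specific quantitative PCR.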